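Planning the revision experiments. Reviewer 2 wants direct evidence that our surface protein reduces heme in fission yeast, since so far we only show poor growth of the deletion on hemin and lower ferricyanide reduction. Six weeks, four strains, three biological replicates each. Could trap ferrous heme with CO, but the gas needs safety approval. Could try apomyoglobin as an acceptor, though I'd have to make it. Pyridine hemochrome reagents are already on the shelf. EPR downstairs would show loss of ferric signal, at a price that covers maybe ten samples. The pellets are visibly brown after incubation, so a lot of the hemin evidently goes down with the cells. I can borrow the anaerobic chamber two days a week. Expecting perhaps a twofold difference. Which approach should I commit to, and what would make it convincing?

I'd commit to anaerobic pyridine hemochrome on those brown pellets, with a pilot in the first two weeks. Keep the pyridine touching the cells at 10%, because the usual 40% makes the ferrous signal climb, probably through lysis, and could hide a twofold difference.

Incubate 5 to 10 OD600 units of washed cells with 5 µM hemin in 500 µL deoxygenated PBS, sampling from zero to several hours. Give each pellet 1 to 2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH, without ferricyanide, then spin. Mix 500 µL supernatant with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Scan sealed, and divide baseline-corrected A557 by its value after dithionite. Plastics need to go into the chamber the night before.

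Fission yeast may behave differently, so pilot 10%, 20% and 40% and take the lowest giving stable scans and adequate recovery.

The convincing result is a rate that falls in the deletion and returns with complementation, ideally with a surface-localized catalytic mutant failing to rescue. Use slopes, since time zero can already read partly reduced. No-cell samples should stay ferric, a ferrous spike should survive the workup, and hemin added to cleared extract will reveal released reductants. You also need bound heme and recovery for each strain, since a twofold difference in binding could mimic your expected effect.

Weeks three to five each get one biological replicate of all four strains, with the second chamber day for controls or repeats. That leaves week six for EPR on intact pellets: three parent, three deletion, a time zero for each, and ferric and reduced standards. It's supporting evidence, because aggregation can also silence the ferric signal.

If extraction still reduces heme, make apomyoglobin (two or three days by cold acid butanone extraction and dialysis). Give pellets ten minutes in 1 mL at 30 µM and pH 7, spin, and fit to ferric (409 nm) and ferrous (434 nm) standards, with a metmyoglobin control for reduction after capture.

Request CO approval now, in case reoxidation spoils the pilot. If recovery is the problem instead, follow CO-heme formation by difference spectra of whole suspensions.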